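A sugar-coated protein that leaves an antibody column correctly folded is easily mistaken for a fair sample of the harvest. Yet the column keeps only some molecules, which can bind other antibodies differently, probably because their sugars differ. Any purification can change the population it is meant to reveal.

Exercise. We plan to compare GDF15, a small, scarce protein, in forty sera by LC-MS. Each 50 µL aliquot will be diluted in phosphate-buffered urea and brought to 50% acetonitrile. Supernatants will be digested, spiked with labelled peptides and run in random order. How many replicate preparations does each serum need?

Solution. Only one fraction reaches the instrument, and replication cannot restore what a separation consistently removes. Precipitation selects here as the column did, so any GDF15 in the pellet makes every replicate read low.

Unlike the column's preference, this one depends on the diluent. For unknown reasons, salt makes small proteins precipitate at lower acetonitrile percentages, closing the window in which albumin drops out alone. Meanwhile, 50% leaves excess albumin.

Mix 50 µL of serum with 50 µL of pure water and 150 µL of acetonitrile, giving 60%. Omit urea, since acetonitrile already partly unfolds proteins. Check recovery by spiking intact GDF15 before and after precipitation, then set the replicate number from the scatter of this revised preparation.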